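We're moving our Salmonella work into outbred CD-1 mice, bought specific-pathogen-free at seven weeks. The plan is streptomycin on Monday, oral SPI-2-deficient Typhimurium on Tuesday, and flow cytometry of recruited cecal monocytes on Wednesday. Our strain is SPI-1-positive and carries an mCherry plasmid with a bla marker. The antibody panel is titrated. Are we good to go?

Your harvest assumes that once a microbe has settled in, the tissue will react on schedule. But wherever you open a niche by killing some of its occupants, the remaining ones may affect how soon that reaction comes, however well the microbe grows.

In C57BL/6 and 129S6 mice, streptomycin can allow excellent colonization by a SPI-2 mutant with very little colitis the next day, so being SPI-1-positive isn't enough. What triggers the microbiota's effect is unknown, and I can only suspect that CD-1 mice behave similarly. If so, Wednesday's samples would contain few recruited cells, and you might waste weeks adjusting the tissue digestion.

Try both pretreatments in a few mice first. Ampicillin is the more dependable one in those inbred lines, with approximately a hundredfold greater day-one fecal lipocalin-2. Check that your mCherry strain grows on ampicillin, then gavage 20 mg of the sodium salt in 50 µL sterile water on Monday. Give 5 × 10^7 CFU of that same strain 24 hours later. Choose the regimen that takes lipocalin-2 from low on Tuesday to well beyond 200 ng/g on Wednesday, backed by histology.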